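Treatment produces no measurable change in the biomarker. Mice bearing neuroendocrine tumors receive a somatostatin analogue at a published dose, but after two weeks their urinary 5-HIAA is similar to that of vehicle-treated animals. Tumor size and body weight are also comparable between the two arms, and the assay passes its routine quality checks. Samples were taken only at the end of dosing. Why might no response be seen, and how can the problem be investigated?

My best bet is inadequate drug exposure. Octreotide is cleared quickly in mice, so once or twice daily injections may suppress secretion for only a few hours, which is easily missed in urine. Unchanged tumor size says little, because these drugs can reduce secretion without affecting growth.

I would consider these causes, in order:

- Exposure was too brief or delivery failed. Measure trough drug levels, and consider an osmotic minipump, checking its residual volume afterward.
- The tumor expresses little SSTR2, as is common with BON-1 and QGP-1. Stain tumors from both arms, with pancreatic islets as a positive control. Loss only in treated tumors suggests downregulation, while absence in both calls for another model.
- The tumor contributes too little 5-HIAA for suppression to show. In mice with serotonin-producing liver tumors, 5-HIAA can stay near normal while urinary serotonin rises. This may not hold in your model, so compare both markers in vehicle animals and tumor-free mice. Follow whichever separates them, and if both overlap, start treatment at a higher tumor burden.
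- Variation between mice hid the effect. Collect baselines, randomize on them, and normalize to creatinine.

Start with the staining and the tumor-free comparison, since neither requires more dosing. If both look good, run a pilot with four or five mice per arm. Collect two baseline 24-hour urines, give vehicle or continuous drug, and collect again on days 2, 7 and 14, with plasma for drug levels. An early fall followed by a rebound indicates desensitization, which your endpoint sampling would have missed. Sustained suppression points to the original dosing schedule.

If nothing changes despite good exposure, treat the cultured cells with about 1 nM to 1 µM analogue and measure serotonin release. Should they also fail to respond, move to an SSTR2-expressing line. Telotristat ethyl is a useful positive control in mice, because it lowers serotonin synthesis independently of the receptor.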